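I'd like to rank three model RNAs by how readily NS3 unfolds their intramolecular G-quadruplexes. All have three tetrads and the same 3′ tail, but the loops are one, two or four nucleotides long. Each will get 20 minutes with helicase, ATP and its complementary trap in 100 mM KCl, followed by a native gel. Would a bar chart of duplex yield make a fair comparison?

That chart could score an RNA as a good substrate even though its intramolecular fold shows no net loss. The one-nucleotide-loop design does exactly this with NS3 in potassium: duplex becomes substantial as an intermolecular quadruplex disappears, while the intramolecular band holds steady. Since NS3 disrupts the intermolecular form beyond what trap achieves, blank subtraction leaves the error in place.

Don't assume your longer loops behave the same way. The amount of intermolecular material varies with sequence, and having three tetrads doesn't by itself make a fold resistant.

For each construct, locate the bands using protein-free folded RNA and a duplex marker. Collect starting and later samples with and without NS3, then divide each band by everything in its lane, slow species included. Work out how far the intramolecular share falls and compare that with trap alone. The simpler ratio of duplex to duplex plus intramolecular RNA is fine for any construct with negligible intermolecular material throughout.

Rank the RNAs by enzyme-dependent loss of their intramolecular bands, and mark any flat one as showing no detectable net intramolecular unfolding.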